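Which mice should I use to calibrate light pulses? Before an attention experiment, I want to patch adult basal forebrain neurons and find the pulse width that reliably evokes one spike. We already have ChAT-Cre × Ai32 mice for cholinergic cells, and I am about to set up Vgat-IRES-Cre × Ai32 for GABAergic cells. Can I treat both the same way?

For Vgat, use Cre-dependent channelrhodopsin AAV instead, starting with about 30 nl in adults and recording after four weeks. Crosses preserve early Cre activity, and a Vgat cross can capture most cholinergic neurons here, so your light might drive both populations.

ChAT crosses are normally just as selective as virus in this region, although you should expect to discard roughly one Ai32 mouse in twenty for conspicuous off-target expression. Reports from different labs disagree, so validate either cholinergic label with ChAT antibody. Double-positive cells divided by all labeled cells should reach 95%.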